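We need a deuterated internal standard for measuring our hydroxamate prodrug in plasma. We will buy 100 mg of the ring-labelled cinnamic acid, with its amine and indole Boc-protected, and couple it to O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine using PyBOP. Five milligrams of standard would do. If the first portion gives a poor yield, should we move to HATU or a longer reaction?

Both options assume that the partners are intact and merely slow to join. Where one partner is decomposing, stronger activation and extra time may achieve nothing, while each attempt uses up more of the other.

In your case the expensive partner is the labelled acid, and the perishable one is this particular hydroxylamine. Its instability is an unexplained practical finding, so you can't count on chilling or quick use either. A coupling screen could consume all your label.

Change the order of assembly, rehearsing with unlabelled material. Give the acid an hour with carbonyldiimidazole (1.5 equivalents) in dry THF, then 18 hours with hydroxylamine hydrochloride (2 equivalents). Deprotonate the resulting hydroxamic acid with sodium hydride in dry DMF at −5 °C, add the chloromethyl nitroimidazole, and leave it for 18 hours at room temperature. Start with 1.0–1.1 equivalents of each. The chloride is a potent alkylator, and the hydride mixture must stay small and unheated to limit the risk of runaway. Alkylation should give 70–85%, or roughly 20–30% overall after Boc removal and HPLC, which covers your five milligrams.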